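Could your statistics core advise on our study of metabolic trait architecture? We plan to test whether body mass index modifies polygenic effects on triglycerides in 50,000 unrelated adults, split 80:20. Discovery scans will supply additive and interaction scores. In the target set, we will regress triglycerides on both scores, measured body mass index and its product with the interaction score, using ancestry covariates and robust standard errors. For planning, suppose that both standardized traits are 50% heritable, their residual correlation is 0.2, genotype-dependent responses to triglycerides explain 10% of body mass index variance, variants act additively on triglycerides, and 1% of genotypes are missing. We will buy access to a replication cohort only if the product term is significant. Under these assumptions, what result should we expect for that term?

Additive effects on triglycerides suggest a null product term. However, body mass index (BMI) here responds to triglycerides according to genotype. The regression conditions on that response, so the information BMI carries about triglycerides can vary with genotype without any causal modification.

Let BMI equal W + uT, where T is triglycerides, u is the centered genetic response with variance 0.1, and W has the remaining variance of 0.9. Assuming no other source of covariance, the residual correlation gives W and T a covariance of 0.2 × 0.5 = 0.1. With u independent of both, the slope of triglycerides on BMI is (0.1 + u)/(0.9 + 0.2u + u²).

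A stronger response raises both covariance and BMI variance, so the effects could cancel or even reverse. At roughly one standard deviation either side, however, the slope is 0.4/1.05 ≈ 0.38 for u = 0.3 and −0.2/0.93 ≈ −0.22 for u = −0.3. Reversal is confined to the tails, leaving strong genotype dependence that accounts for something approaching a tenth of triglyceride variance.

Discovery noise could still hide it. Assuming 60,000 independent markers, 40,000 discovery participants give a score reliability near (40,000 × 0.1)/(40,000 × 0.1 + 60,000) ≈ 0.06. The target statistic is then roughly √(10,000 × 0.1 × 0.06) ≈ 8, which leaves room for considerable attenuation.

Sample splitting prevents overfitting, but both sets share this dependence. Robust errors cannot remove a pattern in the conditional mean, ancestry covariates and the additive score do not absorb it, and 1% missingness is negligible.

The expected result is a significant positive product term, even though BMI does not modify the genetic effects. Confidence is fairly high, although the strength depends on genetic architecture. The artifact would probably replicate, so the purchase should wait for the reverse analysis, testing genotype-by-triglyceride effects on BMI.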